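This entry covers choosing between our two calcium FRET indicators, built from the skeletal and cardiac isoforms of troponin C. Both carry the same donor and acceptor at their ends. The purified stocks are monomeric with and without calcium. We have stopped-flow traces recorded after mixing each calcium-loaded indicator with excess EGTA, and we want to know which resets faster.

1. Proceed with the standard decay comparison. Sharing a tag design across isoforms can mislead when activity relies on a multimer. CaMKII sustains its activity by phosphorylating adjacent subunits, and its doubly tagged β sensor appears to assemble poorly in lysate although the α version assembles normally. Our indicators operate as monomers, so no assembly validation is needed.

2. Select traces collected at the same temperature, pH and magnesium concentration, because these conditions affect calcium binding and release.

3. Discard points distorted by mixing, subtract background, and fit the donor signal to F(t) = C + A exp(−kt). Here C is the final fluorescence and k is the reset rate. Using one channel avoids the kinetic distortion that a ratio can introduce.

4. Add a second exponential only if the residuals require it, since different binding sites may release calcium at different rates.

5. Compare rates across independent preparations, because repeated shots capture only technical variation. Choose the faster indicator, provided that its affinity and signal range suit the experiment.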